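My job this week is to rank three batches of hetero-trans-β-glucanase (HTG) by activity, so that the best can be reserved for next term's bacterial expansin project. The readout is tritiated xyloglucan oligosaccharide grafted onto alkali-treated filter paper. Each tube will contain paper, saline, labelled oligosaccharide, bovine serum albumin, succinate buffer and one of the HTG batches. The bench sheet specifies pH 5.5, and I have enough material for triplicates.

The mention of expansin makes me pause over the buffer. When the quantity of interest is expansin's stimulation of HTG on cellulose, pH 5.5 is a poor choice. That stimulation is insignificant there and greatest at 4.5, so the pH has to be picked by comparing reactions with and without expansin.

Reading down my ingredient list, though, I find no expansin in any tube. I am measuring HTG's own activity, and its optimum is the sensible place to do that. Moving to 4.5 would only cost me counts.

I will follow the sheet at pH 5.5. Equal volumes of each batch go onto 20 mg of paper in triplicate, alongside inactive-enzyme blanks. The albumin stays, as it seems to keep HTG from becoming immobilised on the paper. After 24 hours at 22°C, I will stop with formic acid, do the usual alkali and water washes, and count. Provided all three are within the linear range, I can rank them directly by blank-subtracted counts per microlitre of enzyme.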